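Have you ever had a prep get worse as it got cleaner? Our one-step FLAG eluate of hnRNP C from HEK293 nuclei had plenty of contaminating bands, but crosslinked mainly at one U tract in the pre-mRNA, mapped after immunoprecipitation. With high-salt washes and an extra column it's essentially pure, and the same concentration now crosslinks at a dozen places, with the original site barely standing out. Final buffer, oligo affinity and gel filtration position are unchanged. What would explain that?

Cleaner preps can certainly be less selective, and I suspect you've removed competitors. Other RNA-binding proteins in the eluate would have covered weaker sites, while co-purifying RNA would have mopped up spare hnRNP C. High salt removes both, leaving the same nominal concentration free to occupy every passable U tract. Less likely, you've lost a partner that recruited it to the original site. The unchanged affinity and gel filtration argue against damaged protein.

First, run twofold dilutions down to about a thirtieth of your present concentration, and separately add tRNA at 10 to 200 ng/µl. If the original site re-emerges, you had too much free protein and can simply use those conditions. Compare absolute signals too, since lost competition should mainly raise the other sites, whereas lost recruitment should weaken the original one.

If that fails, dialyse the high-salt wash and add it back untreated, treated with micrococcal nuclease and then EGTA, or as phenol-extracted RNA. Rescue by the RNA points to a competitor you can replace with carrier. Nuclease-resistant rescue points to protein, which you can fractionate and identify by mass spectrometry. U2AF65 is worth a western because it competes with hnRNP C for U tracts. Test the extra column's side fractions as well.

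Meanwhile, a little nuclear extract may restore selectivity, with FLAG immunoprecipitation keeping the readout specific to your protein.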